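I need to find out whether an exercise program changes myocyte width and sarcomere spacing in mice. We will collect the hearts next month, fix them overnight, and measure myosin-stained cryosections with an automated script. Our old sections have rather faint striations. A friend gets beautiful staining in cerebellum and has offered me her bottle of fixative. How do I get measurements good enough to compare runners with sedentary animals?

**Best answer:** Most people would try the friend's bottle first, but read its label. Brain recipes such as 9% glyoxal/8% acetic acid make hearts brittle, can erase sarcomere staining, and may shrink fiber area by roughly a third. Your widths would reflect processing, and your script might find no stripes. Even a little acid can spoil other cardiac stains.

Make acid-free, ethanol-free 3% glyoxal instead, using 15 mL of 40% stock plus 185 mL PBS. Flush the left ventricle with PBS, follow with fixative, and leave the heart immersed overnight at 4°C. Wash and cryoprotect in 15%, then 30% sucrose, overnight each. Treat sections with 0.5% Triton X-100 and 0.2% Tween-20 in PBS for an hour before blocking.

This advice rests on little data, so pilot it beside brief and overnight paraformaldehyde. Look for widened gaps in eosin-stained sections, and divide peak by valley intensity across the striations. Treat myosin outlining the cell membrane as a likely artifact. Once the pilot looks sound, process both groups identically.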